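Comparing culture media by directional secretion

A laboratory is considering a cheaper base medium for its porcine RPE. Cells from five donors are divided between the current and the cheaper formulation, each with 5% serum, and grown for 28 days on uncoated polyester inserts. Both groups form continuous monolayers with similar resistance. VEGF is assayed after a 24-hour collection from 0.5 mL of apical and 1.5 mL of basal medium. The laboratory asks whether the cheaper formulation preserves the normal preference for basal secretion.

Most people would begin by calculating the basal:apical VEGF ratio, and here that is the right choice. The ratio can mislead when collections of only a few hours are used to rank coatings, because polarized cells on coated inserts may give flat or reversed readings. Such rankings call for localization of a membrane marker such as BEST1. These inserts, however, are all uncoated, and the medium was collected over a full day to answer a question about secretion itself.

Subtract any VEGF signal in the corresponding fresh medium, then convert concentrations into amounts:

Ratio = (basal concentration × 1.5 mL) ÷ (apical concentration × 0.5 mL).

The volume correction matters most, since concentrations alone would understate the ratio threefold. A value above one means that more VEGF accumulated basally.

Average the log ratios of replicate inserts for each donor and medium. Take the difference between media within each donor, and report the mean difference with its confidence interval. The cheaper formulation is acceptable on this measure if basal bias persists and the interval excludes a loss large enough to matter.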